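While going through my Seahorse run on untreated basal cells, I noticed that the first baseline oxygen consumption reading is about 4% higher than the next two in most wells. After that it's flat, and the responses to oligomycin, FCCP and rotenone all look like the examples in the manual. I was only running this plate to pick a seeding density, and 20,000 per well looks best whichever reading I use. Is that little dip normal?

Yes, that's normal. The first reading often sits a few percent off while temperature and oxygen settle during the opening mix and measure cycles. A 4% drop followed by a flat baseline and good injection responses needs no troubleshooting.

Go ahead with 20,000 cells per well. Use the last reading before oligomycin as your baseline, which is what the standard Mito Stress Test calculation does, and keep that choice consistent across plates. There is no need to repeat this run.

If you haven't already titrated FCCP, do that at your chosen density, trying roughly 0.25 to 2 µM, since a normal-looking response can still fall short of the true maximum.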